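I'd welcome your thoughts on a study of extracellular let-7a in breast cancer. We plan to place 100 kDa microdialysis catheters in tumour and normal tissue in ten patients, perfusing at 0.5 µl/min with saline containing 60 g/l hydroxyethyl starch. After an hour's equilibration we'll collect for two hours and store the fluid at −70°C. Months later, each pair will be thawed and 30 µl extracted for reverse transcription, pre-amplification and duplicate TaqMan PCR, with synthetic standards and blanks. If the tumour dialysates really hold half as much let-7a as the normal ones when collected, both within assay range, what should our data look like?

Because the twofold difference is already present in the collected fluid, catheter recovery cannot alter it. Only later losses that differ between paired samples matter.

Degradation during collection, storage or thawing is one candidate. Extracellular microRNA is often protected by proteins or vesicles, although a 100 kDa membrane excludes most such carriers and can admit small RNases, so some loss is possible. However, the premise concerns fluid as collected, storage at −70°C largely halts decay, and each pair shares one thaw. Erasing the difference would require normal samples to lose half their let-7a while tumour samples lost none, which is unlikely during a brief, cold thaw into denaturing lysis buffer.

Hydroxyethyl starch could also reduce extraction yield or inhibit the enzymes. Standards in clean buffer would miss this, biasing absolute concentrations. Both dialysates contain essentially the same starch load, however, which greatly exceeds their tissue-derived material, so proportional losses should cancel in the ratio.

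The data should therefore show tumour let-7a at roughly half the paired normal value, or about one PCR cycle later, with blanks negative or much later. Individual pairs will scatter, but the ten ratios should centre near 0.5.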